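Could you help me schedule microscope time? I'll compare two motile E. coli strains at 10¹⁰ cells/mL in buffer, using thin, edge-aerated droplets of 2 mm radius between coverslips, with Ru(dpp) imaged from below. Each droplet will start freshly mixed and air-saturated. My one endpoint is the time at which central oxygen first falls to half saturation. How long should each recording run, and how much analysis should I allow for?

You're assigning every change in brightness to oxygen, so I first considered what else in the sample could contribute. A detector can't tell sources apart, which is why overlapping glow from one photosystem in a frozen leaf gets counted as the other's. In droplets like yours, cells that exhaust their oxygen stop swimming and sink, shading the dye so that oxygen seems to return.

That may well happen, but only after your measurement is over. The centre must pass half saturation before reaching zero, and at that point its cells are still swimming. Later settling can't move the first crossing.

Typical uptake puts the crossing at around three minutes, so allow ten per droplet, imaging every five seconds. Analysis will be quick. Apply your ordinary calibration to the background-corrected central intensity, and interpolate the time at which it first gives 50%.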